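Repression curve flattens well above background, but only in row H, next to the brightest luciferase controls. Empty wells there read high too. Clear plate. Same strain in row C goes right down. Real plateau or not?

Almost certainly not real. Light from the bright controls is travelling through the clear plastic into row H. The high empty wells and the full repression of the same strain in row C both point to crosstalk. Even 0.1% spillover from a well a thousand times brighter doubles a reading, which creates a false floor at the bottom of a curve.

For a quick check, if the samples are still glowing, pipette the bright controls out, rinse those wells and reread. Row H and its empty neighbors should fall immediately. Alternatively, move a few row H samples to a fresh plate alongside their row C equivalents, which also controls for signal decay. If the transferred samples stay high, look for carryover from the controls or a repressor induction error in that row.

Next time, use a solid white opaque plate. Black is better if you have signal to spare and a very wide range to cover, since it gives less crosstalk at the cost of sensitivity. If you need OD from the same wells, use opaque walls with a clear bottom, accepting a little more leakage, or read OD in the clear plate and transfer for luminescence.

Put the brightest controls on a separate plate, or leave at least one or two empty wells between them and the most repressed samples. Check that the reader has the right plate definition and read height, and use its luminescence aperture if it has one. Reading one bright well surrounded by medium-only wells will tell you how much spacing you need. White plates also glow briefly after light exposure, so give them five to ten minutes in the dark before reading, and before adding substrate if the assay is time sensitive.

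For the existing data, use row C, provided its nearby blanks are low, and exclude the affected row H wells with the reason recorded. Subtracting a single blank won't repair them, because the spillover differs at each position.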